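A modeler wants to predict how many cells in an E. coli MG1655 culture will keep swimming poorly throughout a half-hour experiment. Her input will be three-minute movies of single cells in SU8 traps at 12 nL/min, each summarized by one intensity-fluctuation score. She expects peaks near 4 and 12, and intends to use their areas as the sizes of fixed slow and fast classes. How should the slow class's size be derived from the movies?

Using the peak areas would assign temporarily quiet cells to a permanent class, so the model would predict too many lasting poor swimmers.

Begin with the signal. A moving cell makes its trap's mean intensity fluctuate, and dividing the standard deviation (SD) by that of an empty trap gives a motion score S. Cells in these traps switch between a low level L and a high level H. Assume, for this derivation, two fixed levels with the same mean intensity. Variances then combine in proportion to time, so a cell that is quiet for a fraction q of its movie has

S² ≈ qL² + (1 − q)H².

Taking L = 4 and H = 12, a cell that is vigorous for a tenth of the movie scores about 5.4. It sits near the low peak despite being able to move at full strength. Additional cultures would not correct this, because scoring has discarded the time course.

To recover it, exclude entry and exit and calculate M(t) = SD(5-second sliding window)/SD(empty trap). Plot this for the low scorers and look for rises to H. Run dead and 20 μM CCCP-stopped controls at matching flow, but remove no cells on their basis, since they overlap the low peak.

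Where cells switch, one way to estimate q is worth trying, although it is not proven more accurate. Fit two Gaussians to the pooled M values, weighting cells equally, and take the crossing of the weighted densities as the threshold. Each cell's share of windows below it is q. Provisionally treat values above 0.9 as persistently slow, below 0.1 as persistently fast, and others as switching. Vary the window and cutoffs, and resample cultures and cells for uncertainty.

Finally, lengthen the movies toward half an hour. A slow fraction that is still falling is only an upper bound, and carrying it over to free swimming needs its own check. She should enter time spent slow and the persistently slow fraction as separate quantities, each tied to its recording length.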